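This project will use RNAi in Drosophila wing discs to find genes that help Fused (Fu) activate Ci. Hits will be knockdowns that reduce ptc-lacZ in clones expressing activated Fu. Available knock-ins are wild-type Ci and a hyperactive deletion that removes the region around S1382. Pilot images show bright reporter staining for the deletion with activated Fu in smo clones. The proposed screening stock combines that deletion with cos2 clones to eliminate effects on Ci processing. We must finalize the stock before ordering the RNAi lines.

**Stock choice.** We will use wild-type Ci for screening in cos2 clones. Without Cos2, Fu still strongly stimulates intact Ci, but it fails to stimulate, and often inhibits, variants missing a site cluster. The deletion's pilot response was obtained with Cos2 present and cannot justify the proposed stock. That stock could be bright yet contain no Fu stimulation for a knockdown to remove.

**Qualification.** Evidence for this reversal is limited, so we will check it first.

1. We will map the deletion against S218, S286/T294, S1230, S1382 and other reported sites.
2. Each allele will be the sole Ci source, at matched dose, in smo and smo cos2 clones with and without activated Fu.
3. Activity will equal clone intensity divided by same-experiment wild-type border intensity. We will test activity with Fu minus activity without it, two-sided.
4. Full-length Ci and anterior Engrailed staining will help reveal abundance changes and reporter saturation.

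**Decision rule.** Only a stock with a clearly positive Fu effect will proceed. Hits must shrink that effect.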